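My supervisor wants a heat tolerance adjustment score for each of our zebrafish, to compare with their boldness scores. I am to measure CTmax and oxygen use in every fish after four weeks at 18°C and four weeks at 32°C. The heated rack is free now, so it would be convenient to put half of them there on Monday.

Convenient, but those fish might reach their cool test with CTmax still a degree or so high and metabolism still low. Warm acclimation and testing can linger beyond a month, whereas cold apparently does not, so splitting the orders merely halves the bias. I'll start everyone at 18°C. If some must start warm, I'll give them six to eight cool weeks and compare orders separately at each temperature. I'm extrapolating from killifish, but a gap only at 18°C would tell me to analyse boldness within each order.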